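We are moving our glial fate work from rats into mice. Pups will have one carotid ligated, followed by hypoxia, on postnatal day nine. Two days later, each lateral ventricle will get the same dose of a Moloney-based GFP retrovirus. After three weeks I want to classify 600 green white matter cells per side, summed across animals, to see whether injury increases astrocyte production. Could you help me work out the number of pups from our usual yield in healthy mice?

Your healthy yield will probably leave you short on the ligated side. This vector marks accessible cells dividing around injection, mostly progenitors, and the insult will just have killed many of them. Stem cells resist it and expand, but are too rare to fill the gap.

1. Harvest a few pups 48 hours after injection. Calculate R as injured GFP count divided by contralateral GFP count. The evidence comes from one rat model, so this pilot is your check that it applies to mice.
2. Multiply your tissue requirement by 1/R. If R is 0.5, collect twice as much injured tissue.
3. Include hypoxia-only littermates to check the contralateral baseline.
4. Remeasure R at three weeks, allowing spare animals in case poorer survival or expansion lowers it further.
5. Stain for GFAP and GST-pi, keeping ambiguous cells separate, and report both counts and fractions.

Labeled astrocytes have increased only if endpoint white matter R × (injured astrocyte fraction / contralateral astrocyte fraction) exceeds one. Even then, consider selective death before claiming a fate switch.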